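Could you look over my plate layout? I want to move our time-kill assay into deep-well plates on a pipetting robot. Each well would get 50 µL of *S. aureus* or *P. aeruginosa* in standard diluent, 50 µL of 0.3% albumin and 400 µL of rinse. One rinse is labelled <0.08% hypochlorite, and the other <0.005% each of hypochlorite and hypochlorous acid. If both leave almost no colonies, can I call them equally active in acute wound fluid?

You would be calling a tie between a rinse that works in diluted acute exudate and one that doesn't. Both kill strongly in low albumin. With exudate as a tenth of the mixture, the stronger rinse kills more slowly, and the weaker is inactive through 15 minutes. Switching to albumin plus erythrocytes brings total protein closer to exudate but understates the stronger rinse's killing.

Keep your volumes and change the inoculum reservoir.

1. Suspend the cells in sterile broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride, at pH 7.2.
2. Dispense 50 µL onto 50 µL of your 0.3% bovine albumin, and program a two-minute pause at room temperature.
3. Mix in 400 µL of rinse, leaving 2 g/L peptone and 0.3 g/L albumin.
4. Transfer samples into neutralizer at 1, 5 and 15 minutes, then plate.

The agreement with exudate is approximate, but this load tracks the stronger rinse much better and reproduces the weaker one's failure. Compare your products on these wells.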